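A thin list of mass spectrometry hits can suggest that few peptides were crosslinked to RNA. But the software finds only the RNA remnants it is told to expect. In one workflow, the commonest carries an extra phosphate, possibly from the breakdown of a longer piece, and the obvious search misses it entirely. Data can hold something that the program reading them cannot recognise.

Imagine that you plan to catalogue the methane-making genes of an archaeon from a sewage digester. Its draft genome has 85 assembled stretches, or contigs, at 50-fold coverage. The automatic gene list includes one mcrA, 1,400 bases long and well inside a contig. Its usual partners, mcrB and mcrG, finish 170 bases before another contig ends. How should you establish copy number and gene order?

Once again, a program stands between the data and the inventory, and whatever falls outside its expectations goes unreported. The gene finder's idea of a gene is the counterpart of the remnant list, and a gene cut off after a few dozen codons may not qualify. You could count one copy too few and announce a rearrangement that never occurred. The useful move here is to bypass the gene list altogether.

Your digester organism may have no such problem, but its methane-consuming relatives, ANME-1, give reason to check. There, a lone 1,400-base mcrA can be a shortened extra copy, flanked by genes for DNA-recombining enzymes called XerC/XerD-type integrases. The full-length copy shows up only as an unlabelled fragment beside mcrBG.

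Look at your short gene's neighbours, then compare those last 170 raw bases with full-length McrA protein in all six reading frames. Align any match and the short gene to that reference. The same positions in different surroundings indicate two loci, which you should confirm with reads spanning each junction.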